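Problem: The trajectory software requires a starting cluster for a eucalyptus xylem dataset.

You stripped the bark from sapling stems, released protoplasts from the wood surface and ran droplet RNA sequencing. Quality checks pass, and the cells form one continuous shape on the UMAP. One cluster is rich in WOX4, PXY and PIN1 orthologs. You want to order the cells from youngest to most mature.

Leave the root unset until you know the endpoints. That cluster may be differentiating ray parenchyma, which can rank highest for these genes once most initials have left with the bark. Starting there would invert the ray lineage. In situ hybridization can falsely confirm the choice because rays cross young xylem, and a continuous UMAP can conceal two lineages with similar intermediates.

1. Laser-microdissect references, preferably from the matching internode. Take fibers from transverse sections and visibly pitted vessels from tangential sections. Take rays only from the center of tangential sections, since oblique rays at the edges overlap fibers. For each type, sequence three replicates of about 1.6 square millimeters of 16-micrometer cryosections. Allow roughly six times longer for cutting rays.

2. Correlate every cluster with every reference across the whole transcriptome. Also count genes upregulated in both, using adjusted P below 0.05 and at least twofold enrichment. Accept identities where the two agree. This step matters most.

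3. Look for photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression also fits rays.

4. Inspect ANT and PEAR1. Their near absence suggests that peeling removed initials and phloem.

5. Follow each endpoint's upregulated genes back through the remaining clusters, seeking separate ray and fusiform origins. Meristem gene sets should peak there, and wall genes should rise toward vessels and fibers. Compare this order with serial tangential sections. Treat HD-ZIP III expression as support only.

If references are unobtainable, test the cluster for photosynthesis genes and for in situ signal that follows rays in tangential sections. If both appear, label it putative ray parenchyma and point development toward it. If the evidence is unclear, omit the label and arrows.

This approach comes from poplar, and findings vary between labs, so verify it in eucalyptus with these checks. Trajectories stay provisional without lineage tracing.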